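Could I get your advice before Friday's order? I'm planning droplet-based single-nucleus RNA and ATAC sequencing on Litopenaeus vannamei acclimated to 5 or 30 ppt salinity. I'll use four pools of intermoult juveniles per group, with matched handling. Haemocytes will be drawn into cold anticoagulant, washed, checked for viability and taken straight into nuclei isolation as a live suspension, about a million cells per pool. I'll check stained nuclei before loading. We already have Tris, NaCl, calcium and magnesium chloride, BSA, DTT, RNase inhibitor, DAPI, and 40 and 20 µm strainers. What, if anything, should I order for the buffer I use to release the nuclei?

Your shelf covers the salts and protective additives, but nothing on it dissolves a membrane. That matters because you are starting with intact, live cells, with no freezing or grinding to help open them. Low salt alone would burst some haemocytes, but probably unevenly, leaving cytoplasm attached and giving the transposase inconsistent access.

I did consider whether shrimp cells need a buffer nearer seawater strength. They need suitable osmolality while alive, in the anticoagulant and washes, but hypotonic conditions help once you intend to lyse them. These animals also regulate their haemolymph, so the two groups differ internally far less than 5 and 30 ppt suggest. One lysis recipe should serve both. Nor is there any cuticle or connective tissue in a washed suspension to justify enzymes or a homogeniser.

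The more relevant peculiarity is that haemocytes carry clotting transglutaminase and the phenoloxidase system, and breaking them releases granule contents. Washing removes most of the clottable plasma protein, while cold and DTT should limit melanisation, so I would not buy special inhibitors. Calcium, however, promotes clotting and some nuclease activity, and magnesium alone will support the nuclei. Your strainers and DAPI check should deal with modest clumping.

I would order IGEPAL CA-630, Tween-20 and digitonin, the usual detergents for combined nuclear RNA and ATAC work. Start with 0.1%, 0.1% and 0.01% respectively in 10 mM Tris at pH 7.4, 10 mM NaCl, 3 mM magnesium chloride, 1% BSA, 1 mM DTT and RNase inhibitor at 1 unit per microlitre. Leave the calcium chloride out. Before using the real pools, try roughly one, three and five minutes on ice with spare cells from each salinity, and take the shortest time that frees smooth, intact nuclei in both. I am confident about the shopping list, though less so about the exact exposure these cells will tolerate.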